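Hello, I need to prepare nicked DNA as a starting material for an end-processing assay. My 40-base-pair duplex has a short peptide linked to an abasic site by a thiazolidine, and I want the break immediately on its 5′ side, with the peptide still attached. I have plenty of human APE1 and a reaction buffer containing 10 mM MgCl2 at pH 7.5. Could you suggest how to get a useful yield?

The natural first move is to load that buffer with enzyme, but even micromolar APE1 will give very little product at such high magnesium. Make a pH 6.8 buffer with 0.1 mM MgCl2 instead, allowing for EDTA in your DNA. Run a pilot with freshly annealed duplex and about 20 nM APE1 at 30°C. This should be near saturation, so improve conversion by incubating longer, perhaps an hour. Yields may vary with sequence and scale. Check a 3′-labelled portion by urea-PAGE: the fragment you want retains the peptide and trails the ordinary abasic cleavage product.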